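Cooling a preparation does not necessarily halt its reactions. Whatever is unstable continues to be used up, and a later test may mistake its absence for inactivity.

Consider fishing for a protein's partner with beads in cold cell extract. Over several hours, a truncated version may be degraded, possibly by the proteasome, while the complete protein survives. The deleted region then wrongly appears essential for binding. Any bait that decays before doing its job can mislead in this way.

**Worked case**

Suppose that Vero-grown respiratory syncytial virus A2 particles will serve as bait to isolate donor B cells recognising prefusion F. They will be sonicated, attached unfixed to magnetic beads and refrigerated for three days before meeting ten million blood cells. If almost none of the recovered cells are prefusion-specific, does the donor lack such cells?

Prefusion F is the perishable bait here. It will have refolded before the cells arrive, so a well-supplied donor could appear deficient. Unlike the truncated protein, F remains present in another shape. Protease inhibitors will not save it, and measuring total F will not expose the loss.

Unfixed A2 can have little prefusion F after sonication and has almost none after three days at 4 °C. Choose the harvest by its prefusion-to-total-F ratio, starting near 60 hours, clarify without sonication and select cells that day. For bait prepared ahead, fix fresh particles for 12–24 hours at room temperature, titrating within roughly 0.016–0.18% formaldehyde. Verify inactivation, and confirm that the finished beads bind the prefusion-specific antibody AM22.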